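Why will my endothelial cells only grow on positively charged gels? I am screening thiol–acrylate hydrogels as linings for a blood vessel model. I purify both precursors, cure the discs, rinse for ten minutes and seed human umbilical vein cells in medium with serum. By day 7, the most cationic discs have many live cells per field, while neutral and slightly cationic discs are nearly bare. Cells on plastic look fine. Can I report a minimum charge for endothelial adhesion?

You can report one only for discs prepared that way. A short rinse may leave unbound polymer or solvent even when the precursors were pure. This probably impedes attachment, while heavy charge compensates, and the resulting gap can reach an order of magnitude.

To find out, dialyze finished discs of each composition for several days in abundant water, replacing it every day. Disinfect them in 70% ethanol for an hour. Seed them at the same time as rinsed discs and undialyzed, ethanol-treated discs, after washing all three times in sterile PBS and holding them in medium for an hour at 37°C.

Count after a few hours and at days 3 and 7, and inspect spreading. Work out cationic density divided by neutral density for each preparation, and test the charge-by-purification interaction using two-way ANOVA on biological replicates. If the bare discs fill in, your threshold came from processing. Check that soaking has not altered stiffness or swelling.

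This rests on limited evidence from another cell type, so yours may still need an adhesive peptide.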